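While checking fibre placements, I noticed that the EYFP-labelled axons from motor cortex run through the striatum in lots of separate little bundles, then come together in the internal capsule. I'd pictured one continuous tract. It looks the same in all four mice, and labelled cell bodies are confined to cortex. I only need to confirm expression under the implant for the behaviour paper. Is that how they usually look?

Yes, that's how they usually look. In mice, descending cortical axons cross the striatum as many small fascicles, often called pencil fibres, and converge caudally and medially into the internal capsule. The continuous tract you pictured is closer to the primate arrangement, where the capsule separates the caudate from the putamen.

With cell bodies confined to cortex and the same pattern in all four mice, you can carry on. For the paper, show a representative image of the fibre track and the EYFP beneath its tip, and plot each animal's tip position on an atlas outline.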